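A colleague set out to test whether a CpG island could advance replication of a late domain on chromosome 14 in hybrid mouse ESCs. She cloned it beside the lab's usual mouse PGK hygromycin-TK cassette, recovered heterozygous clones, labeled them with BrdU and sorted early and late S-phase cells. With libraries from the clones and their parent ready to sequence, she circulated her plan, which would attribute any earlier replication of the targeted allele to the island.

These libraries cannot support that attribution. The usual cassette is itself capable of advancing a late domain, because mouse PGK is not reliably inert even on a transcript of about 2 kb. Deeper sequencing will not separate its contribution from the island's.

She should either excise it or rebuild with human PGK, checking the promoter's identity from its sequence. Despite the shared name, the human promoter rarely disturbs timing. Its transcript must remain short and terminated, however, since it too can cause an advance when it runs through a long gene.

The rebuild needs an island-free counterpart at the same position, as there is little direct evidence on how the promoters compare across loci. For replicate cultures, she should compute each allele's log2(early/late) in 50-kb bins and report (targeted minus homolog) minus the parental equivalent, per bin and domain-wide. The counterpart must show no advance beyond replicate noise, or the cassette needs further work.

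She should also sequence nascent RNA by allele in both lines to detect readthrough. CpG islands often act as promoters, and if this one increases transcription, any claim of an independent effect must wait for marker-free cells.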